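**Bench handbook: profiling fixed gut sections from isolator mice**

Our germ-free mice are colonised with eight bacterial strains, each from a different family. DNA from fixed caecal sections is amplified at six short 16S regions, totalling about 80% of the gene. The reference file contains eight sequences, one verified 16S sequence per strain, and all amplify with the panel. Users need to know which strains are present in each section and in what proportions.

1. Check what the reference contains. In unclustered Greengenes, near-identical neighbours leave only about 40% of entries unique even with six regions. Our eight sequences come from separate families, so that crowding is absent and no allowance is needed.
2. Sort reads by primer, so that each is compared with the correct region.
3. Fit one set of abundances to all regions by maximum likelihood, because every region samples the same community.
4. Report each strain individually, as usual, because the sequenced bases readily separate all eight.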